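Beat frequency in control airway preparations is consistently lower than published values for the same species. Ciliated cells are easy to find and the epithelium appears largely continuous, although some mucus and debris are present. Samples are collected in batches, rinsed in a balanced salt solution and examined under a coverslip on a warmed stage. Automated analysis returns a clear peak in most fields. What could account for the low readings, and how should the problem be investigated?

The likeliest cause is that the sample is cooler than the stage setting. Fluid under a coverslip can sit several degrees below it, particularly over the stage aperture or with an immersion objective, and each degree costs roughly 0.5 to 1 Hz. Measure with a fine thermocouple in a dummy slide at the imaging position. Adjust until that reads 37°C, using an objective heater or enclosure if needed, and allow ten minutes for equilibration. Check also that the published values used the same temperature, airway region and type of preparation.

Next, consider holding conditions. Batch collection leaves samples waiting, and bicarbonate-buffered salts drift alkaline in air, while some formulations lack calcium or glucose. In mouse trachea, glucose is the more important omission, as beating slows over several hours without it. Use HEPES-buffered HBSS containing calcium, magnesium and glucose at pH 7.4, and plot frequency against time since collection. A decline calls for smaller batches, whereas a rise may reflect recovery or continuing drift, so compare samples at matched times.

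Mechanical loading is the third candidate, since mucus and coverslip pressure both slow cilia. Rinse gently, support the coverslip on spacers that clear the tissue, and record from clean, intact stretches.

A clear peak does not prove that the analysis is right, because software can lock on to moving debris or vibration, or use the wrong frame rate. Record at 200 fps or more, confirm the actual rate from timestamps, and make sure the search range extends well above the expected frequency.

The quickest investigation starts with counting beats by hand in five existing videos. Disagreement with the software points to the analysis, although both methods will share any frame rate error. Then measure the sample temperature and compare a fresh, rinsed, spacer-mounted preparation with a routine one, reversing the changes individually if it is faster. If readings stay low, add 100 µM ATP. A brisk rise suggests healthy tissue with a lower baseline, which is usable with matched controls, while little response warrants checking for collection damage, anaesthetic exposure or infection.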